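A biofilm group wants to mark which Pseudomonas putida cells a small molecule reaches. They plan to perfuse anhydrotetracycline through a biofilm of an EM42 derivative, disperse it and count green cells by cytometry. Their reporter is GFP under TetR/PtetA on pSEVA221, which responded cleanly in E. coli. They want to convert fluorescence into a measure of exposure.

A cell's signal is the sum of autofluorescence E, GFP made without inducer B, and extra GFP caused by inducer D. Only D reports exposure.

Empty-vector cells measure E, untreated reporter cells measure U = E + B, and treated cells measure I = E + B + D. It follows that:

(I − E)/(U − E) = 1 + D/B.

Counting green cells assumes B is small. Yet a cassette well repressed in E. coli can be nearly fully active in P. putida, even at low copy. For this plasmid and lineage, expect a ratio around one. Cells would then be green whether or not the compound reached them.

To obtain the terms, grow the exact reporter plasmid and empty vector in liquid cultures of both hosts. Take cytometry medians at zero, one and two hours, with zero or 0.5 µM inducer. Build an exposure curve only if the peaks separate. If they coincide well above E, change or retune the regulator first.

This check is necessary because support for the failure is slim and laboratories report differing outcomes. Other Tet cassettes, including namesakes, remain inducible in this species.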